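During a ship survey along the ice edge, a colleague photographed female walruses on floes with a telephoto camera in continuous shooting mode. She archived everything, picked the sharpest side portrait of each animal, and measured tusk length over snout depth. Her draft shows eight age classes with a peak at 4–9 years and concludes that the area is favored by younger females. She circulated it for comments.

The conclusion is premature, because some animals in that peak may be older. A sharp portrait can still show a tusk angled out of the image plane, and its length then shrinks by the cosine of that angle. For example, a true depth ratio of 1.70 reads as 1.54 at 25 degrees. That crosses the 1.59 boundary and moves a 10–15-year-old into the 6–9 class.

The main revision is to reopen the archive. For every animal, including those with convincing portraits, compare successive shots and remeasure the one whose tusk is most nearly perpendicular to the sightline. The sequence reveals tilt that an isolated picture conceals.

Keep both scores. For each original class, give the proportion reassigned and the mean signed change with a bootstrap interval. Something like a third could move, but that expectation is weakly supported and cannot replace remeasurement.

If the sequences show too little movement to compare angles, lead with 0–2, 3–5 and 6+ years. These groups are far less sensitive, although the draft should still say that adults are probably undercounted.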